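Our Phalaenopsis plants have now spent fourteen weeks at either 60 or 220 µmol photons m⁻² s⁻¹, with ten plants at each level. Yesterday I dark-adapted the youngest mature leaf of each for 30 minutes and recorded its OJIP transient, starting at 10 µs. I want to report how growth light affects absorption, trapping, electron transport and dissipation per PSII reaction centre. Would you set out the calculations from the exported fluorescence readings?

You will need the ordinary JIP-test fluxes and a second set corrected for connectivity, the transfer of excitation from closed centres to open neighbours. This transfer flattens the initial slope, so the ordinary equations underestimate fluxes most in the better-connected plants. Growth light can change connectivity enough to shift the ratio between groups by something like a quarter, which could reverse a modest effect.

Start by reading fluorescence at 50 µs (F50), 100 µs (F100), 300 µs (F300), 2 ms (FJ) and the peak (Fm). Although your recording begins earlier, these equations require F50 as the baseline.

Next, calculate the ordinary set for each leaf.

- φ = 1 − F50/Fm
- VJ = (FJ − F50)/(Fm − F50)
- M0 = 4(F300 − F50)/(Fm − F50)
- TR/RC = M0/VJ
- ABS/RC = (TR/RC)/φ
- ET/RC = (TR/RC)(1 − VJ)
- DI/RC = ABS/RC − TR/RC

Now measure how far the rise at 100 µs, W, lags behind the rise expected without connectivity, WE.

- W = (F100 − F50)/(FJ − F50)
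- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]
- p = C/(C + VJ)

A sigmoidal start puts W below WE and the connectivity p between zero and one. The curvature constant C rests on a small gap, so revisit the raw curve whenever it is negative or unusually large.

The essential step is to multiply all four fluxes by 1 + C, using each leaf's own value. Test the light effect on p, the corrected fluxes and the ordinary fluxes, and present them side by side.

If both groups have similar C, your conclusions should barely move. If an effect vanishes or changes sign, say that it depends on the connectivity model. That model is still debated and its fluxes lack independent verification, so call them estimates. Measuring chlorophyll and CO₂ uptake per absorbed photon on these leaves will help you judge which set is more plausible.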